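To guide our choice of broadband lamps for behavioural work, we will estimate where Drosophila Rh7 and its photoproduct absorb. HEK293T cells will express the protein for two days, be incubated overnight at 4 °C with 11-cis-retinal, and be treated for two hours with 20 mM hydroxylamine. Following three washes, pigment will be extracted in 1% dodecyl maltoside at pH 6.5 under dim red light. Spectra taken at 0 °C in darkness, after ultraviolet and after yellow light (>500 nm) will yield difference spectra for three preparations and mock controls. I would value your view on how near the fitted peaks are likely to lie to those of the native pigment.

The pigment will be reconstituted with 11-cis-retinal, whereas flies use 11-cis-3-hydroxyretinal. For this to alter the choice of a broadband lamp, it would have to move an absorption peak by several tens of nanometres or change the photoreaction itself.

Neither is likely. The hydroxyl sits on a saturated ring carbon, outside the conjugated system that absorbs light. This differs from 3,4-didehydroretinal, whose extra double bond extends conjugation and can produce a large red shift. Retinal and 3-hydroxyretinal have nearly the same absorption, and both undergo the same 11-cis to all-trans isomerisation. The main influences on pigment colour, Schiff base protonation and the surrounding amino acids, come from the opsin. A slightly different fit in the binding pocket might shift a peak by roughly 10 nm, which is small beside absorption bands roughly 70 to 100 nm wide.

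The rest of the preparation suits the purpose. Hydroxylamine converts excess retinal to oxime, and the washes remove the reagent before it could attack the photoproduct. Cold dodecyl maltoside generally preserves opsin spectra well, while the mock controls reveal light-induced changes unrelated to Rh7. If ultraviolet light produces a visible-absorbing state and yellow light reverses it, the mirror-image difference spectra will support a bistable pigment. With the two bands well separated, fitting pigment templates should locate both with little bias from overlap, and the three preparations will show the precision.

As a rough estimate, expect the fitted peaks to lie within 10 to 15 nm of the native values. That is ample accuracy for this purpose, so proceed with ordinary 11-cis-retinal and choose one lamp covering the dark-state band and another covering the photoproduct band.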